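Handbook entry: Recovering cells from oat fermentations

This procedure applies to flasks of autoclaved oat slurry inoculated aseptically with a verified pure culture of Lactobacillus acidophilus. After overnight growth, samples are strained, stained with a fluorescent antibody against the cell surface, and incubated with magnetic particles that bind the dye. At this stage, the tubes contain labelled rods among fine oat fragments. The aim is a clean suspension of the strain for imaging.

Run the ordinary magnetic separation. In mixed communities, other species can cling to the target, which calls for 0.25% trypsin-EDTA for 15 minutes at 37 °C between bead binding and the column. These flasks hold one strain in sterilised medium, so that problem cannot arise.

1. Wash the cells and load a conditioned column in the magnet, which retains the labelled rods.
2. Rinse three times with separation buffer to carry away loose oat material.
3. Remove the column from the magnet to release the cells, and elute in 500 µL.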